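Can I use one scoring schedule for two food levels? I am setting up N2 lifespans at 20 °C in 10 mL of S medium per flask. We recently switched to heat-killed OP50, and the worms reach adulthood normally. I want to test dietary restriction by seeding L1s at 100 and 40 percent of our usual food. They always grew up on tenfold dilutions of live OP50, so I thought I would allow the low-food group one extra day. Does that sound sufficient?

Heat-killed E. coli can support normal development with almost nothing to spare. A twofold cut may put larvae into dauer arrest, whereas live food can take roughly a thirtyfold cut or more. An extra day will not help if your larvae have stopped developing.

Grow everyone at 100 percent, wash them as young adults, and only then move half to 40 percent. That also gives you a single schedule.

If you need restriction from hatching, check your own food first, since the twofold figure rests on little evidence. Put L1s on 200, 100, 75, 50, 40 and 25 percent, with live OP50 at matching levels. Count adults daily for a week, and check whether thin, dark larvae that do not pump survive 1 percent SDS, as dauers do. Use 40 percent only if nearly all of them mature on it, because the occasional escaper does not represent the population.

Keep heating, storage and worm density constant, recheck every new preparation, and make sure each flask contains adults before you begin counting deaths.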